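Spinning the membranes out of an LC3B reaction can split one gel band into two substances. The lipid-linked form of this protein sinks, while a soluble intermediate with the same gel mobility stays above. Without the spin, both are scored as lipid-linked product.

Likewise, one chromatographic peak in a microcystin assay can contain several isomers of this pollutant, each short of a different methyl group. Their masses and usual fragments agree, so the target gets credit for them all. In each case, it takes a different kind of measurement to reveal what a position holds.

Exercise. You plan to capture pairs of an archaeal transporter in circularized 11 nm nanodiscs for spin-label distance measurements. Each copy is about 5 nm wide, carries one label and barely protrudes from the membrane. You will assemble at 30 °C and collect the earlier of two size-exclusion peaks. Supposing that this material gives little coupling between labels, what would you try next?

Solution. The sample has been called a pair purely on the strength of where it ran. Such a reading merges all of a particle's components into one number, so more of one can be concealed by less of another.

The elution peak stands where the gel band and isomer peak stood, and a direct count must do the work of the spin. There is one difference: the species that you want may be in another tube, so cleaning up this fraction might achieve nothing. You could be measuring singles, discarding pairs and concluding that the transporter never associates.

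Discs with two copies of a barrel channel can elute later than discs with one, even as late as one-copy discs built on a smaller scaffold. The extra protein probably crowds lipid out of the fixed belt. This is unproven for transporters, but fitting 10 nm of protein across a 9 nm bilayer justifies suspicion.

Before moving labels or adding more protein, recover the later peak. Count copies in cryo-EM class averages from each peak, and cross-check on a calibrated gel, where pairs should give equimolar transporter and scaffold. Repeat the distance measurement on whichever fraction proves to contain two.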